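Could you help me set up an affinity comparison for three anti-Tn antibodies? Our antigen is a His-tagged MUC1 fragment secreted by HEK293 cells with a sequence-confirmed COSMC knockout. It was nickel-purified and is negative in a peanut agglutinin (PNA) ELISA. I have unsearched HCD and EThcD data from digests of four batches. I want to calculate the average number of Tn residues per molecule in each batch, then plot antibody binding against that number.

Establish which glycans each batch carries before plotting anything. COSMC is a chaperone, so your cells still encode the core 1 synthase, C1GALT1. A little Gal-GalNAc can persist despite a negative PNA ELISA. Searching for Tn alone would drop those peptides, along with any Tn on them, and could distort your horizontal axis.

1. Set HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable Ser/Thr modifications, allowing mixtures and full occupancy.
2. If m/z 274.092 or 292.103 appears, include NeuAc (+291.0954 Da each).
3. Confirm core 1 through precursors 162.0528 Da above the all-Tn form, the m/z 366.140 ion and EThcD localization.
4. Estimate Tn and core 1 separately for each batch. Both figures will be approximate because glycoforms ionize differently.
5. Plot binding against Tn, flagging batches that contain core 1.

Labs differ on whether they find this residue of core 1, so let your own spectra decide. If your specificity claim requires antigen free of it, express the fragment in C1GALT1-knockout cells and verify that product.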